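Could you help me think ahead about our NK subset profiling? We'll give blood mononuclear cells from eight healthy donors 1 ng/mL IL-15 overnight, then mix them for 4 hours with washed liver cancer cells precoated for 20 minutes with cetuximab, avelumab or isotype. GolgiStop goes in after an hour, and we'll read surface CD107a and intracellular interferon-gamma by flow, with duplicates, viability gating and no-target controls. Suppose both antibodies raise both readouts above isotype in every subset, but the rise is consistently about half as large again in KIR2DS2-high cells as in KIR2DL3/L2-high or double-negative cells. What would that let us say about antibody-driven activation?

You could say that both antibodies activate all three subsets, and that KIR2DS2-high cells respond more strongly, in both degranulation and interferon-gamma production, under these IL-15-primed conditions.

The subsets share a well, so they meet the same targets, antibody and cytokine, and the rise over isotype removes each subset's background response to the tumour cells. Seeing the same advantage with antibodies against EGFR and PD-L1 points to their common route, IgG1 Fc engagement of CD16, rather than something peculiar to one antigen.

CD107a reports granule release, so you might wonder whether the subsets would rank differently for target death. They could, if their granule contents differ, but that would matter for a claim about killing. You are asking about activation, which degranulation measures directly, and interferon-gamma agrees with it.

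Report the isotype-subtracted responses with confidence intervals, averaging duplicates and pairing subsets within the eight donors. High KIR2DS2 expression would then mark cells with a roughly 1.5-fold greater antibody-driven response, whether or not the receptor itself causes it.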